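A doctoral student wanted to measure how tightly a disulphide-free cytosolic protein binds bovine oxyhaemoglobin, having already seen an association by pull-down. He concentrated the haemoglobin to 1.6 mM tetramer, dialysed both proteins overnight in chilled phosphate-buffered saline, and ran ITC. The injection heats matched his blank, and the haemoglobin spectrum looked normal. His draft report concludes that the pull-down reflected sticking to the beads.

Overnight dialysis in plain buffer is the standard way to match ITC samples, but with millimolar oxyhaemoglobin it can destroy the interaction being measured. Superoxide and peroxide from autoxidation probably damage the binding surface, even in the cold. His spectrum cannot reveal such side-chain damage, and the dilute haemoglobin in a pull-down may escape it.

He should prepare both proteins afresh and include 1 mM β-mercaptoethanol throughout dialysis, adding 70 μL per litre just before use. Supplementing yesterday's samples may be too late. He can then titrate about 1.3 mM tetramer into 130–200 μM partner at 25 °C and subtract an identical run into dialysate.

Another route is to gel-filter fresh proteins into one buffer and immediately inject 600–800 μM partner into 20–40 μM haemoglobin, with a partner-only dilution blank.

Support for this advice is qualitative and narrow, so he should check whether a known binder distinguishes his original stock from the protected one. For now, the report should call the calorimetry inconclusive and leave the pull-down standing.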